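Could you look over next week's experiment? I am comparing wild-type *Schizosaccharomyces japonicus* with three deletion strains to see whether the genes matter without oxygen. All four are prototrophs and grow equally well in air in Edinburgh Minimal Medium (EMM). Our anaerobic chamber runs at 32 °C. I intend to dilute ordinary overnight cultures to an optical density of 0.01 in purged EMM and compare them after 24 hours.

First establish that your wild type keeps growing in EMM in that chamber. It needs no added sterols and can achieve near-aerobic rates in EMM at 37 °C, but outcomes vary among laboratories, and neither temperature nor anything else has been shown to be responsible. Your single reading would also include divisions supported by lipids made in air.

1. Raise aerobic overnights at 30 °C in EMM and yeast extract with supplements (YES).
2. Preculture each anaerobically in the matching purged medium until exponential growth ends.
3. Reinoculate at 0.01 and record full curves at 32 °C, with aerobic counterparts. Anaerobic YES is your positive control.
4. Carry *S. pombe* through both passages. If it keeps growing, look for oxygen.
5. Keep EMM if wild-type growth is sustained. If anaerobic EMM alone fails, adopt YES or buffered, supplemented yeast nitrogen base, both tested alternatives.
6. Choose sampling times from the measured lag, doubling time and plateau, then compare the mutants using the same preculture routine. Confirm small differences by counting cells, since anoxia alters their dimensions.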